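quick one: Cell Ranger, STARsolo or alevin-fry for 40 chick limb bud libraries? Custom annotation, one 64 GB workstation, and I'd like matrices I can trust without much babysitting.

I'd use Cell Ranger, assuming these are 10x libraries. It's the slowest of the three, but chicken fits in 64 GB, the defaults are usually dependable, and the web summaries make 40 libraries easy to check. Allow several hours each, so roughly one to two weeks unattended, depending on depth and cores.

- Build one reference with mkref from GRCg7b, or whichever assembly your annotation uses. Chromosome names must match, and custom genes need exon records with gene_id and transcript_id.
- Keep the mitochondrial genes and list them explicitly for QC, since chicken names may lack the MT- prefix.
- Loop through the libraries one at a time with --localmem=56 and --localcores set just below your total. Keep the version fixed and leave intron counting on.
- Set --create-bam=false to save time and disk space, unless you need BAMs for velocyto or genotype demultiplexing.

STARsolo is better if you need results within days, and gives very similar counts once you match the barcode, UMI and cell-calling settings. Choose alevin-fry, through simpleaf, if you expect to revise the annotation and rerun everything repeatedly, as it's the fastest and lightest. Both can give spliced and unspliced counts, and both handle non-10x chemistries.

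Before launching the batch, run one library with the BAM on. Your annotation is likely to matter more than the software, because truncated chicken 3' UTRs leave real reads uncounted. Look for genome mapping around 85% or better, and be suspicious if intergenic reads exceed roughly 15%. Then view SHH, FGF8, PRRX1 and HOXD13 in IGV. If reads pile up just beyond the gene ends, extend those UTRs without running into neighbours and rebuild. Check also that custom entries don't duplicate existing genes, since reads matching both get discarded. Once that library looks right, freeze the reference and let the rest run.

If a library returns far more cells than expected, with a separate low-UMI peak lacking its own markers, suspect empty droplets. Rerun it with --force-cells about 20% above expected recovery and filter out the remaining low peak before any ambient RNA correction.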